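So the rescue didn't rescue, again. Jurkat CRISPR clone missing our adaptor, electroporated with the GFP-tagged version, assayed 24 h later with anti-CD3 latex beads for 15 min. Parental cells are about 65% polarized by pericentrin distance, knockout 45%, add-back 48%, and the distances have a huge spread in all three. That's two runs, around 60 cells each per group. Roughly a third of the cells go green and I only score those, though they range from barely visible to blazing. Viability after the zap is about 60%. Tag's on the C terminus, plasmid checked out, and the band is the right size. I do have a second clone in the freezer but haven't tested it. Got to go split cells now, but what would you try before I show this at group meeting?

I'd first check where the beads are. Jurkats can engulf anti-CD3 beads, and an internal bead can lie near the centrosome without a surface synapse, which could blur a rescue. Take phalloidin z-stacks of all three groups, since single planes can miss uptake. If it's common, switch to anti-CD3 on glass, scoring centrosomes that are centered and at the surface.

Also replot your distances against GFP intensity, and thaw the second clone today. With about 120 cells per group, each percentage is uncertain by at least 9 points either way, so partial rescue could be hiding.

These are my other suspects, in order:

1. Expression is wrong in many cells. Too little adaptor does nothing, while too much can pull its partners into incomplete complexes. Split the cells into dim, medium and bright thirds within each run. If one approaches parental, fix that window in advance for the next run. If the brightest do worst, use less DNA.

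2. The cells haven't recovered. At 60% viability, electroporation stress could cancel a rescue. Give parental and knockout cells GFP alone, remove dead cells, and assay at 48 hours. If parental polarization drops too, delivery is the problem.

3. The clone has an unrelated defect. Jurkat clones vary considerably, so compare surface CD3 by flow in parental cells and both knockouts. Low CD3, or normal polarization in a confirmed second knockout, would point here. A fresh knockout pool would settle it.

4. The tag interferes. A correct band doesn't establish function. If the other checks pass, try untagged adaptor with IRES-GFP.

Wide spreads are common even without uptake. If you keep beads, score blind, include only cells touching one confirmed external bead, and divide distance by cell diameter. Add control IgG beads too, since 45% may be near chance with your cutoff, though they won't control for engulfment.

Before group meeting, prioritize the uptake check, reanalysis and CD3 stain, then one run on glass with both clones and the GFP controls if time allows. Show individual distances with each run's median, and describe it as reduced centrosome proximity to beads in one clone, with rescue not yet demonstrated and engulfment possible until checked. If transient expression stays messy, move to lentiviral add-back sorted for near-endogenous levels.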